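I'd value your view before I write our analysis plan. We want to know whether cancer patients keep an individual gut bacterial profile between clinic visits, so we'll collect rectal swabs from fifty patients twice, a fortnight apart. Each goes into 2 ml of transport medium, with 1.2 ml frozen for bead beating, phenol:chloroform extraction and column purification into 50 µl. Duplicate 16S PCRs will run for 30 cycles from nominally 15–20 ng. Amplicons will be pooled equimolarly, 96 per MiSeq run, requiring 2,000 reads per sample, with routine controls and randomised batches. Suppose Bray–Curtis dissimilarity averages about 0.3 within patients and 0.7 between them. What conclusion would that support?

Let's start with what Bray–Curtis responds to here: differences in the proportions of 16S sequences recovered from two swabs. If patients had no persistent individual profile, a person's second swab would resemble their first no more than it resembled anyone else's, and our two averages would be about equal. So we need to ask what else could open a gap of 0.4.

Swabs collect small, variable amounts, and some of the DNA is human, so our nominal input may overstate the bacterial template. Could that leave too little to profile? Even 1 ng of bacterial DNA represents roughly 200,000 genomes, ample for 30 cycles, and rectal swabs usually supply well over that. Equimolar pooling of 96 samples should give tens of thousands of reads each or more, and even 2,000 captures the abundant taxa that drive Bray–Curtis. We may lose a few pairs, but sparse template would add noise within patients, while shared reagent background would make different patients look alike. Both would tend to shrink our gap.

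Could processing manufacture the resemblance? It would have to affect both of a patient's swabs alike, and other patients' swabs differently. With visits a fortnight apart and randomised batches, there is little opportunity for that, and run effects are usually far smaller than this difference.

We could therefore conclude that these patients, on average, keep a distinctly individual rectal bacterial profile over two weeks. The 0.3 includes sampling and technical variation as well as real change, and the result doesn't establish stability over longer periods or in every patient. For the plan, we should compare samples at a common depth, report excluded pairs, and test the gap by permuting patient labels among second-visit samples, because the pairwise distances are not independent.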